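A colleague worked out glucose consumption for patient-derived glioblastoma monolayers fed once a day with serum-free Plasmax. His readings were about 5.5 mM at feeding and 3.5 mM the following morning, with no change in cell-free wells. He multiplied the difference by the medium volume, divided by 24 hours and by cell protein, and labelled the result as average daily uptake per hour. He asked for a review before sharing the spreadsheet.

The calculation is sound. Endpoint arithmetic fails when a nutrient runs out early, as glutamate can in these very cultures. Its roughly 100 µM may vanish within 3 hours, leaving 21 hours near zero, so the endpoint reflects supply and a rate requires early samples. That finding varies among labs, and he should check it directly if he ever adds glutamate to the sheet.

Here he measured glucose, and well over half remained at collection. The cells had it available all day, so he can share the average as calculated.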